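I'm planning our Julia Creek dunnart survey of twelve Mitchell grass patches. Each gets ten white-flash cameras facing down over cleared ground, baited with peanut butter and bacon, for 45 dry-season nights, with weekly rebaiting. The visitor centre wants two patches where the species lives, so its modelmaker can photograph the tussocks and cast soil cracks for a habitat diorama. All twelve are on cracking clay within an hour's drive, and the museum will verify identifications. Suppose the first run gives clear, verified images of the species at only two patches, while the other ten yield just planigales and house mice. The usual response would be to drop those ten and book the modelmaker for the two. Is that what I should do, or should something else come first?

A camera record requires an animal to come to the surface, cross a small detection zone and contrast enough with the ground to trigger the sensor. Dunnarts that are sparse or sheltering in deep cracks could be missed even over 450 camera nights per patch. The planigales and house mice show that the equipment detects very small mammals, but they do not prove that dunnarts are absent. That would matter if the ten patches were being cleared or denied protection. Here they are only being passed over for a diorama, and finding more occupied patches would not improve on the two required.

The decision therefore rests on whether anything else could produce the positive records. The stripe-faced dunnart is a plausible lookalike, and blurred overhead pictures could confuse the two. These, however, are clear white-flash images verified by the museum, which addresses that concern directly. Bait could draw an animal from outside a patch, but a food lure acts locally, and the cameras stand in Mitchell grass on cracking clay, the species' characteristic habitat. Even an individual near the edge of its home range would be using the kind of ground the display is meant to show, and the centre needs no proof of breeding or abundance.

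Detection might also favour patches with more open ground, making the two less than typical, but they would still be authentic places where the species lives. The clearing beneath the cameras affects only small areas, leaving natural tussocks and cracks around them. Access does not separate the candidates, since all are within an hour's drive, and a dry-season survey identifies sites under the conditions that suit casting.

Further camera runs or live trapping would be very unlikely to change the choice, so the usual response can be followed with high confidence. Drop the ten from the diorama shortlist and book the modelmaker for the two confirmed patches.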